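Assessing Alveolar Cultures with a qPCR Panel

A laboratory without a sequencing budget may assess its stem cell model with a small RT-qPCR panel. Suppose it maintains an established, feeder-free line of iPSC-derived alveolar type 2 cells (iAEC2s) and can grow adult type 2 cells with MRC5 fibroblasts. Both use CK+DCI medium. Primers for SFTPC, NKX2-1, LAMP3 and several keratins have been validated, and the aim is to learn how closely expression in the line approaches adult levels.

Keep the iAEC2s feeder-free, and plate them about two weeks after the primary cells. Giving both populations fibroblasts appears better controlled, but it changes the quantity being measured. Seven days with MRC5 cells is enough to depress SFTPC in iAEC2s and send some into a KRT17-positive transitional state. Because qPCR averages over the well, this induced loss is easily misread as poor differentiation.

Start the primary cocultures about 21 days before RNA collection. Start the iAEC2s about seven days before, at 400 cells/µL of Matrigel. Adjust these dates until both reach similar confluence on the same day. Equal culture times would favor further drift, since KRT8 and KRT17 rise as iAEC2 cultures age.

At harvest, sort live cells, using EPCAM to exclude fibroblast RNA from the primary samples. Include uncultured cells from the same donors, and assay KRT17 alongside SFTPC. Any remaining difference may reflect feeders and duration as well as origin.

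Evidence for the fibroblast response is narrow. A one-week trial with and without feeders, using these same primers, will check a local line.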